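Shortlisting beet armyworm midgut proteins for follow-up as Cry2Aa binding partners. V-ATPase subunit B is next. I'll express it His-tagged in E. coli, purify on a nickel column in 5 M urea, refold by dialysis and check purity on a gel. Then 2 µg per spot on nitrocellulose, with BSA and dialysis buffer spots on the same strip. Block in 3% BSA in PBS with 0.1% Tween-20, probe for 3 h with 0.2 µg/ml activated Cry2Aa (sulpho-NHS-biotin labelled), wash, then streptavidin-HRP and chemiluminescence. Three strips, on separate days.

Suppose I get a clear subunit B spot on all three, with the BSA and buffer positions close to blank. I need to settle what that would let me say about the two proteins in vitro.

Dot blots work best with soluble proteins that keep their binding surfaces on the membrane. Subunit B is hydrophilic, but it normally sits against subunit A, and a clean gel won't tell me whether it has refolded. Exposed hydrophobic patches could retain toxin, and BSA, being the blocker, is an undemanding comparison. That limits what I can say about specificity, although roughly 3 nM toxin in Tween and a vast excess of BSA should discourage weak sticking.

Could the label or streptavidin-HRP make the spot instead? It would have to bind strongly through that same blocking and washing. A few small biotin groups are unlikely to do that. Biotinylated E. coli BCCP could bind streptavidin directly, but a nickel column in urea should remove most of it. I think retained toxin is the likelier source, and a strip without toxin would check this cheaply.

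I could therefore say that labelled, activated Cry2Aa binds immobilised recombinant subunit B in vitro, which justifies shortlisting it. I couldn't yet claim saturable binding, an affinity, or recognition of the native protein. My next step would be competition with roughly a hundredfold or greater excess of unlabelled Cry2Aa.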